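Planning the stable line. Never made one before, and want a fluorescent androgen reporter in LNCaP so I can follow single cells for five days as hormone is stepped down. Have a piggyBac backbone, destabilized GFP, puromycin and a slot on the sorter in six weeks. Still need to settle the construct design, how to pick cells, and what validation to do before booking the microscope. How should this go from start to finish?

I'd make a sorted polyclonal pool with a constitutive nuclear marker, since LNCaP clones grow slowly and vary widely. Six weeks is workable if cloning starts now.

1. In weeks 1 and 2, build an androgen-responsive promoter such as ARR2PB driving nuclear destabilized GFP. Add a separate EF1α cassette expressing H2B-mCherry and puromycin resistance, so cells remain trackable as GFP fades. Use insulators if available. Meanwhile, test for mycoplasma and run a puromycin kill curve from 0.25 to 2 µg/mL.

2. By the end of week 2, transfect low-passage cells at about 3:1 transposon to transposase, which needs its own plasmid. Use lipid, with nucleofection as the fallback. Include a control without transposase, and check induction at 0.1, 1 and 10 nM DHT in spare wells. Some promoters, such as natural PSA, can be strong at 10 nM yet nearly silent at 1 nM. This varies between labs and may not hold in LNCaP, but if your lower steps give no signal, try tandem response elements with a TATA box.

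3. In weeks 3 to 5, select from about 72 hours after transfection for 10 to 14 days, then expand and freeze a backup.

4. In week 6, give cells three days in charcoal-stripped serum, then 24 hours with 10 nM DHT. Using parental and uninduced controls, sort GFP-positive cells with moderate mCherry through a 100 µm nozzle. Avoid the brightest, which tend to be leaky, and plate densely in half-conditioned medium.

5. Allow three to four weeks for recovery, banking and validation. Run 1 pM to 100 nM DHT by flow, aiming for at least fivefold induction and blockade by 10 µM enzalutamide. Place your hormone steps where that curve changes. Compare growth and KLK3 induction with parental cells. If background is high, sort again for dim cells without hormone, keeping clones as the last resort.

6. Measure GFP decay after washout to set the step length. Retained hormone can outlast GFP, and R1881 washes out particularly poorly, so use DHT and refresh it daily.

7. Before booking five days, pilot 48 hours on poly-D-lysine-coated glass in phenol red-free medium, imaging every 20 minutes with a constant-DHT control. Rehearse the medium changes too, because LNCaP cells detach very easily.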